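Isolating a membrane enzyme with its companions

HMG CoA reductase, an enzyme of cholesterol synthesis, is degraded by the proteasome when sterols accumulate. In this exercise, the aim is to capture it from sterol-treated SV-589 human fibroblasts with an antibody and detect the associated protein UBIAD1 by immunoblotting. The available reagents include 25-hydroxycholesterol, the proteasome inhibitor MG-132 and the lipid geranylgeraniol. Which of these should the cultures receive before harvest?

Of the three, use only 25-hydroxycholesterol. Protecting an unstable target with MG-132 is customary, but in sterol-treated SV-589 fibroblasts it diminishes UBIAD1 co-precipitation. The loss is easily overlooked, because the same treatment preserves reductase and increases the yield of a second partner, Insig-1. Geranylgeraniol is also unsuitable, as it promotes reductase degradation and inhibits UBIAD1 binding at 10–20 µM.

1. Deplete the cultures of sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Treat with vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C.
3. Extract for 30 minutes at 4°C in PBS with 1% digitonin, 5 mM each of EDTA and EGTA, and protease inhibitors.
4. Centrifuge at 20,000×g for 10 minutes at 4°C.
5. Precipitate the supernatant with anti-reductase antibody or control IgG, and probe inputs and precipitates for both proteins.

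Some reductase will be lost during the sterol incubation, although UBIAD1 binding persists. If too little enzyme remains to interpret the blot, begin again with more cells.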